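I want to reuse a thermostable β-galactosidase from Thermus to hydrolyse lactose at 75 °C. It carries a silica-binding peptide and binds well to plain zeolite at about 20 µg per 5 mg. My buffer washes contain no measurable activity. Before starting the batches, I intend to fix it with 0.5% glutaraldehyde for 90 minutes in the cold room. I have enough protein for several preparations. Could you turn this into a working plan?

Make 10% glutaraldehyde your default, and accept less only if it passes an elution challenge. The peptide binds reversibly, and plain zeolite has no amines, so permanent retention depends on linking the proteins to one another. That network probably forms slowly when they are cold, sparsely loaded and in mildly acidic buffer. At 0.5%, roughly half of the activity you could have retained may remain removable.

1. Wash each loaded 5 mg pellet with 50 mM phosphate, pH 6. Reserve one without crosslinker.
2. Calculate stock volume as final volume × target concentration ÷ stock concentration. For 100 µL at 10%, resuspend a pellet in 40 µL of 25% stock plus 60 µL of buffer. Since you have spare protein, prepare 0.5% and 3% too.
3. Rotate for 1.5 hours at 4 °C, then wash three times with 500 µL of buffer.
4. Give an aliquot of each preparation three five-minute rounds in 1 M betaine, pH 6, at room temperature. The untreated control should release its enzyme. Buffer washes cannot replace this step, because the peptide alone survives them.
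5. Assay the starting material, eluates and particles. Active eluates call for more crosslinking, whereas a lower recovered total suggests inactivation or restricted diffusion. Choose the lowest concentration that stops elution while preserving activity.
6. Run repeated lactose batches at 75 °C. Include the untreated control, which may do better in early cycles.

Expect clumps tens of micrometres across. They are easier to recover but could limit access for lactose.

The evidence on concentration comes from one enzyme with a chromogenic substrate, and it does not cover reuse after weaker treatment. Ten percent, taken here as final glutaraldehyde content, is therefore a starting point for your own checks. Titrate again if you make the treatment longer, warmer or more alkaline.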